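Can a procedure be gentle enough for cells not to notice? Tissue is often dissociated on ice before RNA sequencing in that hope. Yet chilled cells still transcribe stress genes, which are then counted as native expression. Softening a disturbance does not necessarily provide an undisturbed baseline.

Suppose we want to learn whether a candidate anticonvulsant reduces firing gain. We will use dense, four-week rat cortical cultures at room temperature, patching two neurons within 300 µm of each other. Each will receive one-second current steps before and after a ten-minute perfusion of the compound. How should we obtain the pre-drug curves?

Again the reference measurement follows an unavoidable manipulation. Sealing stands where dissociation stood, and extra spikes replace stress transcripts. Fluid from the tip and pressure on the membrane start a calcium wave, after which responding neighbours fire roughly a quarter more. The increase fades within 5–10 minutes, so an early baseline could make an inert compound look effective.

Low pressure, like ice, only reduces the response. But whereas sequencers must identify the induced transcripts, we can let the disturbance pass. Approach gently, complete both seals, and allow ten minutes before taking either baseline, counting afresh after any further attempt. Input resistance cannot certify recovery, because the wave leaves it unchanged. In drug-free pilot pairs, repeat the steps at two, five and ten minutes to check that gain settles, then use one delay for compound and vehicle alike.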